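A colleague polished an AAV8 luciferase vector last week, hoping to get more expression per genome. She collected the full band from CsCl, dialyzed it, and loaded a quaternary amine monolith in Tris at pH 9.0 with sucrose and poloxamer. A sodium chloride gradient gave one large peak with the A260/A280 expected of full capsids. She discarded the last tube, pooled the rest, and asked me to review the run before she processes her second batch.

I would repeat the run with 10 mM MgCl₂ in both gradient buffers. Some full capsids display the negatively charged VP1-unique region (VP1u) and appear to transduce less well. CsCl does not remove them, and without magnesium they mostly elute under the main AAV8 peak. Discarding one tube therefore leaves many behind. The customary 2 mM is unverified for this serotype.

She should dilute the feed in magnesium-free starting buffer, equilibrate and wash with magnesium present, and run a linear gradient to about 250 mM NaCl. A separate peak should follow the main full peak. She should exclude it by position, whatever its absorbance ratio, and neutralize promptly.

Reinjection will show whether each fraction keeps its elution conductivity, and a VP1u antibody applied to intact particles will test exposure. Late elution alone does not establish deamidation.

The gain will be modest, at most about 1.2-fold if a sixth of the genomes are removed. Evidence for lower potency is thin, so she should compare her fractions at several matched genome doses.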